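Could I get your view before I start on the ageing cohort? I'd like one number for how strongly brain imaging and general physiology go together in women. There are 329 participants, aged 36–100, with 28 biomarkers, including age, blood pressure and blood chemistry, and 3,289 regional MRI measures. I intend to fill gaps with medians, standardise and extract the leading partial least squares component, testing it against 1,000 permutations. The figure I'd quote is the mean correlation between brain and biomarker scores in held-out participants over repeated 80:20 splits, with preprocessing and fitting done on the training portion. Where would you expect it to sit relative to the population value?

I'd expect it to sit close to the population value for that leading component, and probably a little below, by a few hundredths at a rough guess.

My first thought is that 3,289 features in 329 women leaves plenty of room for overfitting. That would inflate the training correlation, but you're quoting the held-out one, with medians, scaling and weights all learned without the test participants. What remains is that weights estimated from about 263 women are imperfect, which usually costs some correlation. Median filling will tend to cost a little more, provided gaps are modest.

Could that loss be large? It would be if the leading pattern were weak or nearly tied with the second. Here, though, ages run from 36 to 100, and age moves blood pressure, kidney function and a great many correlated MRI measures together. That should produce a strong, well-separated component that a few hundred people can recover reliably.

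Sampling error could still put your particular figure on either side. If the correlation were about 0.7, its standard error with 329 women would be roughly 0.03. Repeating the splits smooths out the luck of each partition, but they reuse the same people, so don't treat them as independent when calculating an interval.

I'd go ahead and quote it as the cross-validated brain–biomarker correlation across this age range, noting that it includes their shared variation with age.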